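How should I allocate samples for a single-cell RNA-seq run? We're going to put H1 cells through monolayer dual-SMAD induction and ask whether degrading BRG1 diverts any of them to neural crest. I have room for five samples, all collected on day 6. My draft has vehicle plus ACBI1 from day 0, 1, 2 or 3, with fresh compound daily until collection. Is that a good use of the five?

Replace a late start with one on day −1. ACBI1 clears BRG1 quickly, but in this system a start at or after induction yields no extra crest and no rise in PAX3 or MSX1, so all four treated samples would miss the effect. Give 0.5 µM in maintenance medium for the 24 hours before induction, then daily through collection, with vehicle matched. If you also want the sensitive window, keep the day 0 start and spend the remaining two samples on day −1 starts washed out on days 1 and 2.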